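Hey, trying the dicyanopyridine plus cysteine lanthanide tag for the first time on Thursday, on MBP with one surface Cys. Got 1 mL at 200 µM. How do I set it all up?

You'll attach the dicyanopyridine, build the chelator with free cysteine, then add metal, so allow two days. You have 200 nmol, about 8 mg, and I'd take half through first using these starting conditions.

On Thursday, reduce the protein with 2 mM DTT for 30 minutes, then desalt thoroughly into 50 mM Tris or HEPES, 300 mM NaCl, pH 7.5, since leftover thiol consumes the reagent. With the protein at 50 µM, promptly add 4-fluoro-2,6-dicyanopyridine to 250 µM from a fresh DMSO stock, keeping DMSO at or below 5%, and leave it overnight at room temperature. Look for a gain of 127 Da by intact mass, then desalt again into the same buffer. If conversion is partial, repeat with fresh reagent.

On Friday, bring the protein into about 0.5 M fresh L-cysteine with 300 mM NaCl and 10 mM TCEP. Adjust this solution to pH 7.5 before it meets the protein, especially with hydrochloride salts, which are very acidic. Both the high cysteine concentration and the salt matter, because without them the condensation is slow and may stop short. Check after 30 minutes at room temperature and continue if needed. You want a further 208 Da, while 104 Da means it's only halfway.

Once it's complete, exchange thoroughly into 20 mM HEPES near pH 7, avoiding phosphate, citrate and EDTA, which compete for lanthanides. Concentrate to 100 to 200 µM and split it between two 3 mm tubes. Titrate one with thulium or terbium chloride from a 10 mM stock, going to about 0.6 equivalents, since much more broadens lines and can precipitate the protein. Give the other yttrium as the diamagnetic reference. For MBP, record TROSY spectra at around 37 °C, with the same maltose content in both.

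Penicillamine can replace cysteine if you later want a different tensor from the same site, adding 264 Da in total. If you need phosphate buffer, a preloaded DOTA tag is the better choice.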